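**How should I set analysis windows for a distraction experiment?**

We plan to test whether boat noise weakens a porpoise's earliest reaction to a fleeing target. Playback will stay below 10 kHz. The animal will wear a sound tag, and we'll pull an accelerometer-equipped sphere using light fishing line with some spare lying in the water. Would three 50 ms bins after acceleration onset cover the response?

**Best answer**

Masking of the recordings comes to mind, but your playback lies far below the 100–250 kHz analysis band.

A short window depends heavily on its anchor, though. Tie it to a machine event that precedes the sensory one, and much of it passes before there is anything to respond to.

Hauling in spare line and rotating the sphere can occupy some 100 ms of accelerometer signal with hardly any echo change. The porpoise probably can't tell it has begun. Since responses follow the range reversal by 50–150 ms, your window could close just as they start, leaving noise and control trials looking alike.

Anchor the bins to the tag's echogram instead. Find the sharp V in the sphere's trace and call its minimum range time zero. Then compute the proportion of positive changes in inter-click interval in 50 ms bins, out to 500 ms either side. Use the accelerometer to verify that pulls were equally strong in both conditions.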